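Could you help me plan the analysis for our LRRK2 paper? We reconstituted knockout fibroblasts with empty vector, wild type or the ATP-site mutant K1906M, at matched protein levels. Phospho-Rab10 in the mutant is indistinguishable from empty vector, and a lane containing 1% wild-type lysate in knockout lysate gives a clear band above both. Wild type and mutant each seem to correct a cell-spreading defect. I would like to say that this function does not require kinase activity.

Your reading is sound. Such claims go wrong when a mutant stays partly active. LKB1 K78I, with roughly 10% activity, can restore transcription without suppressing tumor growth, so that kinase calls for inactive D194A. Your blot, however, detects 1% of normal signal and shows nothing from K1906M, so you already have your inactive control.

Calculate (mutant − empty vector)/(wild type − empty vector) for cell area in each independent experiment. If the values cluster near one, report that spreading is supported as kinase-independent, and put the blot with its dilution lane beside the graph.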